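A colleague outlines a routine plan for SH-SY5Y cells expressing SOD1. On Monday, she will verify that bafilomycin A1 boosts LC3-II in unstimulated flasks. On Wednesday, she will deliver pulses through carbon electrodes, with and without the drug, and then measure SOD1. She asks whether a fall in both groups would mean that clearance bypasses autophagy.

**Review:** It would not establish that, because Monday's flasks cannot speak for Wednesday's cells. Pulsing can leave bafilomycin-treated SH-SY5Y cells with about as little LC3-II as vehicle controls, probably by weakening inhibition.

Check this in the SOD1 line by adding identically handled shams, with and without drug, on Wednesday. Keep bafilomycin in until harvest, collect as the pulses end, and blot all four groups for LC3-II. Argue against autophagy only if the drug's gain over vehicle is clear under sham and at least as great with pulses. Otherwise, record the route as undetermined.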